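When does a group average stop describing the group? I've been reading about yeast transcripts catalogued as building up when a particular nuclease is missing. A minority fail on retesting, perhaps because they are really stable transcripts, and they give the averaged DNA-packaging profile a feature absent from confirmed members.

In a cell culture example, membership shifts during the experiment. Cells classed as dividing often stop under stress and then survive better, narrowing the apparent advantage of cells that were resting all along. Both averages include members that don't fit the description.

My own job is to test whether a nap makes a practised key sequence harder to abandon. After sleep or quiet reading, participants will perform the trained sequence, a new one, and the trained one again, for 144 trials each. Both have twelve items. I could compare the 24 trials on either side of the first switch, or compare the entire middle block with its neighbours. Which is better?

The second is tempting for its precision, but it treats all twelve cycles as equally disrupted. Like the dividing cells, my participants can convert along the way: gaze evidence suggests that they start within two or three cycles. Early return trials would be my doubtful catalogue entries, counted as baseline during a similar spell of readjustment. Both would probably reduce the cost, and a nap that aided adaptation might conceal its own effect on the initial disruption.

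I'll take the first option, starting after the two unpredictable opening trials. I can't verify each trial's state from its speed as one retests a transcript, so I'll fix that window beforehand. I'll plot median correct times by cycle, and compare the groups separately on initial cost, drift-corrected adaptation and recovery. Only a flat transfer curve would send me back to the whole-block score.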